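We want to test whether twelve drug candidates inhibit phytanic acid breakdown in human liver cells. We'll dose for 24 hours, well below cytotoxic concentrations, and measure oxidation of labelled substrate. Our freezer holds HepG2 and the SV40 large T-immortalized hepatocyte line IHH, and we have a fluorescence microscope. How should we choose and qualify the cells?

Dying cells can mimic inhibition, but your doses make that unlikely. The harder requirement is that an inhibition assay needs activity to inhibit. Established lines can lack a single function while passing general checks, and nothing can then lower that function much further.

For you, that function is α-oxidation. Its first committed enzyme, phytanoyl-CoA hydroxylase, carries a PTS2 targeting signal and reaches peroxisomes through the receptor PEX7. IHH cells lack PEX7, so their rate is already markedly reduced, although catalase import and β-oxidation look normal. A real inhibitor could pass as harmless.

Choose HepG2, and treat your IHH stock as defective unless it proves otherwise. Before dosing, stain for catalase to test PTS1 import and for thiolase to test PTS2 import. Both should be punctate. Then measure untreated α-oxidation, in pmol per hour per mg protein, ideally beside control skin fibroblasts. Start the screen once that rate is far enough above the blank for partial inhibition to show.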